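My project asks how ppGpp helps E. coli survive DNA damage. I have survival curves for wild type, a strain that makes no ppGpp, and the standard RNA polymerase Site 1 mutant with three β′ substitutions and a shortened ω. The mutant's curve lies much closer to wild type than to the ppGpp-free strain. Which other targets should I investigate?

Curves like these can arise even when Site 1 provides most of the protection. The standard allele, designed from low-resolution structures, chiefly removes phosphate contacts, so its surviving guanine pocket may still capture ppGpp. Before pursuing other targets, disable base recognition with β′ K615A I619A D622A Q623A and keep ω full length. Use a nitrocellulose spotting assay to confirm that mutant elongation complexes lose the labeled ppGpp binding seen with wild type. Then redo your curves. Expect the gap to the ppGpp-free strain to nearly close, and investigate only what remains.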